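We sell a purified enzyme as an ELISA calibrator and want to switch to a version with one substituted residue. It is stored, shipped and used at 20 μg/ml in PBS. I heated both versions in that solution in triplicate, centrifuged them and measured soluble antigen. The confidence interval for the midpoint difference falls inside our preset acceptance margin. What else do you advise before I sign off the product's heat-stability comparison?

Curves like yours arise as heated protein unfolds, aggregates and is spun out, so they reflect the solution in which it was heated. They can miss a defect when the protein's real setting is crowded with macromolecules, as inside cells, and that calls for a parallel comparison in 30% Ficoll. Your calibrator stays in dilute PBS from storage to use, which is exactly what you tested. No crowder is needed. Record both midpoints, their difference and its confidence interval, and sign off the comparison as meeting your margin in that formulation.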